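When estimating C-P lyase prevalence from short metagenomic reads, it is natural to count the catalytic marker phnJ alone. It nearly always occurs with phnI and phnM in reference genomes, so their abundances should match. Yet across much of the surface ocean, phnJ gives roughly ten times the abundance of phnI, and phnM is also far below phnJ. This happens with 100–125 bp reads searched by DIAMOND against residue-curated references, despite normalization and identity cutoffs of 60% for phnJ, 55% for phnM and 50% for phnI.

Trends and taxonomy also disagree in pooled global ocean samples. From surface to mesopelagic, phnJ and phnM rise modestly while phnI falls. In the same samples, phnI reads match Alphaproteobacteria, phnJ reads mostly match Actinomycetia, and phnM reads match both.

The cause isn't established. Fragments of proteins with other functions may inflate phnJ, although gaps in the references could instead undercount phnI. Don't assume that the lowest estimate is right.

The phnJ excess extends into the mesopelagic, but the three genes agree within twofold in the phosphate-poor Mediterranean, where the pathway is common and the Actinomycetia hits are absent. Across regions, all three decline as surface phosphate rises. The phosphonate biosynthesis partners pepM and aepY agree closely in surface water. A single marker is a reasonable summary where its partners agree with it. Don't assume either agreement or the same outlier with other databases, search tools, read lengths, habitats or complexes.

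1. Count at least three required subunits that co-occur in reference genomes. For C-P lyase, comparing phnI, phnJ and phnM works to expose disagreement.
2. For each, calculate hits ÷ gene length ÷ mean copies per carrier genome. Divide by the mean of hits ÷ gene length for recA, atpD, tufA, gyrB and hsp70.
3. Compare the subunits' abundance, best-hit taxonomy and trends in the same samples.

If one lineage drives an excess, search about 100 of those reads against a general protein database, and check whether its genomes carry the partner genes and whether your references include them. The first correction to try is to remove hits shown to be false or add missing references, then recount, though this isn't known to close the gap.

Report a pathway's prevalence or trend only when its required subunits agree on it. Otherwise, give every gene's estimate and leave the conflicting result unresolved.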